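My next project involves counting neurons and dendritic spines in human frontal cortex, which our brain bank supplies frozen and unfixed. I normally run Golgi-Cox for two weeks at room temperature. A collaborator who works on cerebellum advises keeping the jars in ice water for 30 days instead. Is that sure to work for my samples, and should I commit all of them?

Yes, frontal lobe does stain with cold Golgi-Cox. Whether it will beat your present method is an open question. The established benefit is in frozen, unfixed human cerebellum, where a month at room temperature misses about three quarters of the neurons seen with ice, and a month at 37 °C shows hardly any spines. That doesn't guarantee a gain in another region or over a two-week incubation.

Decide with a small amount of tissue:

1. Cut a few pairs of adjacent 3 mm slabs from one brain.
2. Give one of each pair your normal treatment.
3. Keep its partner dark in ice water for 30 days, in 1% each of potassium chromate, potassium dichromate and mercuric chloride. Replace this toxic solution on days 1, 8, 15, 22 and 28.
4. Score neurons, spine density and dendritic reach on coded slides at matched depth.

If both sets look poor, investigate the tissue and reagents. Commit your samples to ice if it shows clearly more and the dendrites extend far enough. Otherwise, stay with your two-week method provided it stains well.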